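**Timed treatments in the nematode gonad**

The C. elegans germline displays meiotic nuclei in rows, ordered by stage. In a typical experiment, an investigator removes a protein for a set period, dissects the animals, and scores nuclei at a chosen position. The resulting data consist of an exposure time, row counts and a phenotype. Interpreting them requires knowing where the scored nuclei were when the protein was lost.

The conversion between distance and time depends on the region crossed. At 20°C, nuclei advance about 1.2 rows per hour from the transition zone into early pachytene, 0.79 in mid-pachytene and 0.57 in late pachytene. The traditional figure of one row per hour, derived from nucleotide labeling, serves reasonably in early prophase. Applied to mid-to-late pachytene, it overstates the distance traveled by about half.

Begin by finding the end of pachytene, where the rows narrow to two nuclei, and number backward. Mid-pachytene starts at row 20 and late pachytene at row 12.

To plan an exposure, cut the path at these boundaries, divide each length by its regional rate, and total the times. Then add the delay before depletion takes effect. A path shared equally between mid and late pachytene can use 0.68 rows per hour, so travel from row 18 to row 6 requires about 18 hours. To interpret a completed exposure, subtract the delay and work backward from the scored row, one region at a time, using rows = rate × hours.

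Stage assignments must also allow for growth. Pachytene lengthens from about 20 rows at L4 to over 60 two days later. Count it in age-matched animals at the start and end of treatment, and state fractional positions against both lengths.

Whenever possible, calibrate locally. In animals expressing Dendra2-tagged histone H2B, turn about three rows red with 405 nm light at the intended starting point. Keep the worms under experimental conditions for about ten hours, then divide the distance moved by the band's center by the time. Use at least five gonads per region, include biological replicates, and cover long paths in segments. EdU is less suitable because its label spreads out before late pachytene. Without calibration, include exposures a few hours shorter and longer.

The quoted rates rest on few hermaphrodites of one background, without auxin, and are extrapolated for the final rows. Remeasure them for males, older or sperm-depleted worms, other temperatures, and treatments affecting ovulation or meiotic progression.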